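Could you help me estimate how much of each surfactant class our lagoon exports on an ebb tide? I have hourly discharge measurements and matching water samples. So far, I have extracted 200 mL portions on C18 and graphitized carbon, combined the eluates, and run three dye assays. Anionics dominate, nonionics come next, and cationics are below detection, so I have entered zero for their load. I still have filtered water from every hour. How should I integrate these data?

Remeasure your reserved water before integrating, because that zero may have been created in the vial. C18 recovers mostly anionics and nonionics, whereas carbon recovers mostly cationics and nonionics. Combining the eluates lets your abundant anionics mask the cationics, potentially completely. Cationics can also raise the nonionic reading, so both loads are in doubt, and no later arithmetic will repair them.

First, obtain new concentrations. Run each 200 mL portion through C18, catch the outflow and apply it to carbon. Elute the cartridges into different vials, using 8 mL of acetonitrile apiece. Evaporate under nitrogen and take each residue up in about 4 mL of ultrapure water, recording the exact volume.

Keep those extracts apart through the measurements. Since each may contain some of every class, assay both for anionics (1.1 mL), cationics (1.1 mL) and nonionics (1.5 mL), alongside procedural blanks for both cartridges.

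Convert absorbance A with C = D × (A − A_blank)/m, where m is your calibration slope and D is any dilution the standards did not receive. Only then combine the two results for each class: C_water = (C₁V₁ + C₂V₂)/V_sample, with V₁ and V₂ being the extract volumes.

Next, check what the numbers can support. Spike replicate extracts with cationic standard, and treat poor recovery as a sign of remaining masking. Mark nonionic results as possibly high where cationics are comparably concentrated in that extract. Published experience covers few compounds and water types, so measure your own recoveries with a mixed standard in salt water rather than borrowing correction factors.

Now calculate each load as Σ(C_water × Q × Δt), where Q is discharge and Δt is the sampling interval, in consistent units. Present the cationic load as a likely underestimate, since half or more may go unrecovered. Report any remaining nondetects as such instead of entering zeros.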